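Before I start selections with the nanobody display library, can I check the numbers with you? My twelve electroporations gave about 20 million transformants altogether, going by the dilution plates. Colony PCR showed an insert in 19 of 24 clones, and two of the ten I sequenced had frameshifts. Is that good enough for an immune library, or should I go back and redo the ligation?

Yes, that's good enough, and I wouldn't redo the ligation. With 79% carrying an insert and 80% of those in frame, you have about 13 million usable clones, assuming you sequenced insert-positive colonies. The samples are small, but even pessimistic estimates leave several million. Around ten million is a normal working size for an immune library, where binders have already been expanded in the animal.

Do check that the eight intact sequences have different CDR3s, since transformant counts say nothing about a bottleneck at the RNA or PCR stage. If several are identical, sequence another 20 to 30. Heavy repetition would be the reason to rebuild, starting from the RNA or cDNA.

Otherwise, go ahead. Inoculate with at least ten times the total library size, so 200 million viable cells or more, and carry at least that coverage into the first round. Keep expression repressed during expansion, with 2% glucose for a lac promoter, and minimise passaging, because empty and frameshifted clones tend to outgrow the rest. Freeze plenty of single-use glycerol aliquots first.

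Keep round one gentle to preserve rare binders, then tighten the washes or lower the antigen. Expect enrichment over a no-antigen control within two or three rounds, and repeat the colony PCR each time. The insert rate should climb, and a fall warns that growth bias is winning.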